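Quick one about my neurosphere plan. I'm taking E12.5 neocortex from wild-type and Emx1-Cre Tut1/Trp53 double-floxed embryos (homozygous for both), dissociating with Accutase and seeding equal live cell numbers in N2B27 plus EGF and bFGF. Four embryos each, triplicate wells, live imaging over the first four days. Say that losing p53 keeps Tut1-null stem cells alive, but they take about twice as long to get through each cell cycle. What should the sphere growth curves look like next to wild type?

I start with what the camera measures, which is sphere size. That reflects cell number and cell volume, with diameter rising only as the cube root of volume. If wild-type cells divide roughly daily, four days gives about 16 times the starting cell number, against 4 times for mutants cycling at half the speed. The diameters would increase about 2.5-fold and 1.6-fold.

Could cells that escaped Cre supply the mutant growth? Emx1-Cre recombines efficiently in cortical progenitors from about E10.5, so I expect few cells with intact Tut1 in cleanly dissected neocortex. If they were 2% at seeding and grew normally, they would make up only about 8% of the culture by day four. They would need to start near 20% to supply half of it. That seems unlikely when the null cells survive, although escapers would matter more after passaging. And if there were no rescue at all, I would see widespread death with a few spheres growing at normal speed, which looks quite different from many spheres growing slowly.

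I also wonder about aggregation, since spheres can enlarge without any division. Clumping could make the genotypes look alike on the first day, and frequent fusion would blur later differences. With live imaging, though, I can see mergers, so I would seed sparsely and measure growth between those events.

I therefore expect both curves to rise, starting close together and separating progressively, with the double mutant clearly below wild type by days two to four. On a plot of log volume against time, the mutant slope should be about half the wild-type slope, assuming similar survival and proportions of dividing cells. With my rough daily cycle, day-four mutant spheres would have about a quarter of the volume, 40% of the projected area and 60 to 65% of the diameter of wild-type spheres.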